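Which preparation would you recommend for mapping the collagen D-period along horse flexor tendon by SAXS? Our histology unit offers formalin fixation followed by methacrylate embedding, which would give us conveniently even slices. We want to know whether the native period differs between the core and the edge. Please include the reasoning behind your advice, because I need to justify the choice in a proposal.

Scan three pieces of one tendon first: untreated, stopped just before resin, and fully embedded. Use your planned thickness and exposure.

The reason is that one methacrylate, Technovit 9100, removes collagen's peaks in formalin-fixed muscle, although the more delicate myofibril peaks survive, shifted. Toughness is no guide. The evidence is slim, and the outcome for tendon or other methacrylates isn't established. The cause is unknown: fibrils might become disordered, or resin might mask their signal.

Even media that retain the peaks can shorten the period, so propose unembedded tendon, sealed against drying, for your native values.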